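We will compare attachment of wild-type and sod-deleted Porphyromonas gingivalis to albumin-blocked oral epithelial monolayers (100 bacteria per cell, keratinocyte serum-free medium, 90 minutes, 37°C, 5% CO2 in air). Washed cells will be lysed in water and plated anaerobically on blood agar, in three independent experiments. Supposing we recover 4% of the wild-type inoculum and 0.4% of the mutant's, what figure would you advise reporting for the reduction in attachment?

The arithmetic gives a tenfold drop, or 90%, but I need to think about what a colony represents. To be counted, a bacterium must both stay with the monolayer and remain culturable until it reaches the anaerobic plate.

That matters for this mutant. P. gingivalis is an anaerobe whose tolerance of air depends heavily on superoxide dismutase, and 5% CO2 in air still contains about 20% oxygen. The bacteria face 90 minutes of that at 37°C, followed by washing, water lysis and plating. The wild type should tolerate this reasonably well, whereas a sod deletion is expected to lose viability rapidly. If its survival were one tenth of the wild type's, that would explain the whole result with identical attachment. A difference of that size or larger is quite plausible. Dividing by the starting inoculum doesn't correct for it, because the deaths happen afterwards.

I also note that lysing washed cells recovers internalised bacteria along with surface-bound ones. That is a smaller matter, which I can handle by calling the measurement total cell association.

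I wouldn't report any figure for reduced attachment from these data. I would report 90% lower recovery of viable cell-associated bacteria after aerobic incubation, with oxygen killing of the mutant as the likeliest explanation. To measure attachment, I'd repeat the assay anaerobically with pre-reduced medium, washes and diluents, checking that the monolayer tolerates it, or count bound bacteria by immunofluorescence or qPCR, which don't require culturability. Alongside, I'd measure each strain's survival through the same incubation and handling. If survival differs substantially, I'd trust the direct counts over a corrected colony count, since bound and free bacteria may die at different rates. Only a deficit that persists under those conditions should be called an attachment defect.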